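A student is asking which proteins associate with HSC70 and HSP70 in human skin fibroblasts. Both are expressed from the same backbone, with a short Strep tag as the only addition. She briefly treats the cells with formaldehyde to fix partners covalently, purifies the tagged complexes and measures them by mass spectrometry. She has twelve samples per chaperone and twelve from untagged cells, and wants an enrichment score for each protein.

Measured intensity is roughly background plus the amount captured times the fraction surviving until purification: I = B + C × S. When capture relies on fused wild-type ubiquitin, K48-linked chains probably push S toward zero for certain baits, so even abundant partners resemble background. That is why ubiquitin traps are built with K48R.

Here formaldehyde does the capturing, and no ubiquitin is fused, so that loss is absent. Untagged samples estimate B. She can divide mean tagged intensity by mean untagged intensity as usual, testing at a 5% false discovery rate.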